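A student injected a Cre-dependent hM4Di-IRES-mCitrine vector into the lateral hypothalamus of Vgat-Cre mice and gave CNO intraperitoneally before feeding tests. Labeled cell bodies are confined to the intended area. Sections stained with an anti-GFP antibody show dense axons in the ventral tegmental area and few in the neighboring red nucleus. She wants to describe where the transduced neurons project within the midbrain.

Start from how an axon becomes visible. The signal in a region is roughly the amount of transduced axon there, multiplied by the reporter per unit of axon, multiplied by the detection efficiency. Identical staining and imaging hold the last factor about constant. Signal therefore follows innervation as long as the reporter fills the different branches reasonably evenly.

That condition can fail when the reporter is fused to a receptor. The tag then goes only where the receptor goes, and axons carrying little receptor can be missed even though a systemic ligand inhibits their cell bodies.

Here the IRES makes mCitrine a separately translated protein, and mCitrine is what the antibody detects. It spreads through the cytoplasm regardless of where hM4Di is sent, so the usual reading applies.

Image matched sections with the same settings, subtract background, and measure the labeled area fraction in each region for each mouse. Report dense projections to the ventral tegmental area and sparse labeling of the red nucleus. No additional tracing cohort is needed.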